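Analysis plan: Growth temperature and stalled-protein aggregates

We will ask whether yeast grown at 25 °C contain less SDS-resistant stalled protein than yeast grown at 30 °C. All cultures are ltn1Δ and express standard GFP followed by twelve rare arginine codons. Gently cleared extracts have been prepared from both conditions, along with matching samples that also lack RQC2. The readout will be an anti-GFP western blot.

The natural first choice is to compare the slow GFP smears directly, and we will do so. Reporter choice becomes troublesome when Ltn1 is present: lysines must be removed to favour CAT tailing, and lysine-free GFP accumulates poorly, which calls for a tolerant carrier such as ribozyme-stalled Protein A ZZ. Our cultures lack Ltn1 and our GFP keeps its lysines, so no redesign is needed. We will blot whole gels, including stacks, confirm an Rqc2-dependent aggregate smear at 30 °C, and compare it between temperatures at equal loading.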